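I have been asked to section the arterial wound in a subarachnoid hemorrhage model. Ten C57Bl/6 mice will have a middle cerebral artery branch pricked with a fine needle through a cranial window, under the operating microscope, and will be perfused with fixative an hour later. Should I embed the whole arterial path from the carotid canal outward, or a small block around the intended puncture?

Losing the fresh plug during handling is the obvious fear, but it will be fixed in place before I touch it. What gives me pause is trimming to an intended site, since a stiff tip steered blindly along a curving tube can leave it early. With filament perforation in this strain, the tear usually appears to be in the proximal intracranial carotid, probably because of a sharp bend there, so sampling has to start at the canal.

That problem needs an instrument travelling inside the vessel. Our needle comes from outside, and the surgeon watches it enter. It never passes through the carotid, so embedding that artery would only add empty sections. I will take the small block under the window, centred on the pricked branch, and section through it as usual.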